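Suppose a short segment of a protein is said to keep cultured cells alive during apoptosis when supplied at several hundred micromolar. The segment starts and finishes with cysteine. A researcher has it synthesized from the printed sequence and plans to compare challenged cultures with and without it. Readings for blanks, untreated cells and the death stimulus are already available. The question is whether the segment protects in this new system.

Begin with what the assay counts. Percentage viability is V = 100 × (treated − blank)/(untreated − blank). In a simple model, let T be the fraction of cells that tolerate the peptide and S the fraction of those that survive the challenge. The combined treatment then gives V = 100 × T × S. Protection raises S, but a small T can conceal any gain, so the planned comparison cannot answer the question alone.

T can depend sharply on something a printed sequence often omits. A peptide with terminal cysteines may protect when N-acetylated and C-amidated, yet cause severe damage with free ends, which are the supplier's default.

First, therefore, establish which molecule you own. Compare its certificate with the source's methods, reading H- and -OH as uncapped and Ac- and -NH2 as capped. For uncapped material at high doses, predict a low T and little or no rescue. Order the peptide and its controls capped.

Second, measure T by giving peptide alone at about 10–600 μM, with the medium, cell density and exposure time of the real experiment. Accept only doses with V near 90% or above. This measurement matters because the toxicity is unquantified, and it is not known to extend to internal cysteines, cyclic peptides or intact proteins. If damage appears, relief by catalase would implicate peroxide.

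Third, give S its best chance by reducing the capped peptide. Use at least one dithiothreitol per disulfide for 30 minutes at 37°C, settling the amount with Ellman's reagent after correcting for dithiothreitol itself. Carry equal reductant into every control.

Fourth, apply peptide and stimulus at the same time. A serine-substituted analog shows whether protection needs thiols, although it cannot supply T for the cysteine peptide.

Finally, measure both ATP and membrane integrity, because intact membranes with depleted ATP suggest that death was only postponed. Repeat the titration whenever the cell type or stimulus changes.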